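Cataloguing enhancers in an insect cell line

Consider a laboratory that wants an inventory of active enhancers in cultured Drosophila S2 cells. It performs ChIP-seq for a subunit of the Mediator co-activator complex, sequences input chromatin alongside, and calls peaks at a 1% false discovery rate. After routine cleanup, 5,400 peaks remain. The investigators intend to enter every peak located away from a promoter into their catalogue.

The telling detail is that the catalogue will consist entirely of distal peaks, chosen on significance alone. Mediator works on accessible DNA, yet a quarter or more of significant calls can fall in closed chromatin. Most of those are distal and cannot be confirmed, so selecting non-promoter peaks concentrates the errors.

The remedy is to make accessibility a condition of entry. Take the strongest 250 bp of each peak and retain it only if it overlaps a DNase-sensitive region from S2 cells or a closely related cell type. Set the remainder aside. Tabulate losses within and beyond 500 bp of transcription start sites, expecting few at promoters and perhaps a third elsewhere.

Some genuine sites will be sacrificed, and support for the rule is too narrow to guarantee the same benefit in flies. It can be checked by qPCR in two fresh ChIPs, using a dozen random regions each from retained peaks, rejected peaks, and open DNA without peaks. Only the first group should regularly reach twofold over negative controls. The rule does not extend to pioneer factors such as Zelda.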